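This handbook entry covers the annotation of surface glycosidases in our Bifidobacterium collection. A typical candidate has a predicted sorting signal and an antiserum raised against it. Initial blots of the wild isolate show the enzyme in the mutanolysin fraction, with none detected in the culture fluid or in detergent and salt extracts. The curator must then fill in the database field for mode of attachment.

Enter "tightly wall-associated" unless you have a mutant comparison or chemical evidence of linkage. An unanchored enzyme can give this entire pattern, although the frequency of such cases is unknown.

1. Obtain a sorting-motif mutant or a strain without any sortases. This matters most, because it reveals how the enzyme behaves when it cannot be anchored. A single deletion may leave pilus sortases working.
2. Save the medium from mutant and parent. Treat separate aliquots with 0.5% SDS (25 °C, 90 minutes), 1 M LiCl (42 °C, one hour), buffer, and mutanolysin in 0.5 M sucrose with protease inhibitors. The two washes extract different proteins.
3. Equalise loading by optical density times volume so that lanes are comparable. Validate the antiserum with a target deletion and the washes with a known non-covalent binder.
4. Record motif-dependent or sortase-dependent anchoring if the mutant sheds more into medium or washes. Residual digest signal is acceptable because unanchored enzyme can stick.
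5. If the strains match, or no mutant is obtainable, examine SDS-boiled purified walls or identify the linked peptide by mass spectrometry. Only chemical analysis shows the bond directly.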